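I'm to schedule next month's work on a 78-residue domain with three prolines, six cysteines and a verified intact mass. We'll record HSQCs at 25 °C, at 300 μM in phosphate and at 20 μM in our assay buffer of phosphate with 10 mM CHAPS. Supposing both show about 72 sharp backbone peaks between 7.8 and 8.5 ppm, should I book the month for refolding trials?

Most people would worry about proteolysis, but the intact mass answers that.

I would be judging a possibly sticky material by a missing signal, and such materials can give less when crowded. A folded domain that aggregates loses its core peaks and looks disordered. That requires peaks to be hidden, though, and I expect only 78 − 3 − 1 = 74. Nearly all would be present and sharp, even at low concentration in detergent, where a disguised fold has its best chance of showing.

So disorder would be the sensible reading. I'll book the refolding trials, starting with disulfide pairing, and keep the last week for cofactors and construct boundaries.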